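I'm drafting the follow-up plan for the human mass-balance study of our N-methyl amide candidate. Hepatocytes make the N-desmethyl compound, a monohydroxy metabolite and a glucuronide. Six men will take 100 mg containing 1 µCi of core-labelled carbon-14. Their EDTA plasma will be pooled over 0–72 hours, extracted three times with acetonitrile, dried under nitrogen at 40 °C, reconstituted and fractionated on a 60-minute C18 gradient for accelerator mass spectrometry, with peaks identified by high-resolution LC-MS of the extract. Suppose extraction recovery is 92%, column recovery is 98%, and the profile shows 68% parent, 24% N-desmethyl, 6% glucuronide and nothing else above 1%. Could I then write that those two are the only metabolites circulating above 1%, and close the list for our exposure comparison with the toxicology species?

Your recoveries would show that most of the carbon-14 reached the fractions, but your sentence is about what was in the blood, so I want to know what could change between the two. The core label survives demethylation, so that route hides nothing substantial. Pooling can dilute a brief peak, but a time-weighted pool is appropriate for comparing exposure. The unextracted 8% could contain something above 1%, which already argues for saying "in the extract", though that recovery is otherwise respectable.

What catches my attention is the missing monohydroxy metabolite. It might simply be cleared quickly or become the glucuronide. But an N-methyl amide is demethylated by hydroxylation of the methyl group, and the resulting N-hydroxymethyl amide, unlike the corresponding amine intermediate, can be stable enough to circulate. It can also lose formaldehyde during handling, and your extract, unlike the circulating plasma, has been concentrated to dryness at 40 °C. The product would be the N-desmethyl compound with its label intact. Both recoveries would look just as good, and LC-MS of that same extract would correctly identify a compound partly made on the bench.

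I don't know that your monohydroxy metabolite has this structure, or that it decomposes. Still, nothing in the proposed results excludes it, and a 24% peak has room to conceal a metabolite above the usual 10% threshold for safety assessment. Treating animal plasma identically would not settle it, because the species could have different proportions of the two.

So no, I am confident those figures alone would not justify closing the list. Before dosing, spike the hepatocyte-generated monohydroxy metabolite into plasma and compare the full workup with cold precipitation and immediate injection, watching for conversion to N-desmethyl. Keep it on the exposure list until it has either survived that test or been measured in promptly chilled study plasma by a method that preserves it.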